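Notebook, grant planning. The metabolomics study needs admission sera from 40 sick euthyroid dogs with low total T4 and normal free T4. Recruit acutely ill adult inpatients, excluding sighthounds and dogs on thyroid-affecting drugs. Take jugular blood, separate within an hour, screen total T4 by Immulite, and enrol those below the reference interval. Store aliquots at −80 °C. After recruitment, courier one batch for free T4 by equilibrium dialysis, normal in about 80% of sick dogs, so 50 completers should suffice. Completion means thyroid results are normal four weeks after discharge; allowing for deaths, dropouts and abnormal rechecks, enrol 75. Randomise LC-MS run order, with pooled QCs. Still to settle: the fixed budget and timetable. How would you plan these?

Both budget and timetable depend on how many enrolled dogs will prove to have normal free T4. A low total T4 can reflect reduced protein binding, which may leave free hormone normal, or suppressed thyroid output, which lowers both. The screening assay cannot distinguish these.

The 80% figure describes sick dogs generally, whereas enrolment selects the group containing nearly all those with low free T4. As a rough illustration, if 40 of 100 sick dogs have low total T4 and 20 have low free T4, only about half of those enrolled would qualify, although reported proportions vary widely between laboratories and some exceed 80%. Fifty completers would then provide about 25 usable dogs. Deaths and abnormal rechecks will preferentially remove dogs with low free T4, improving that fraction, but cannot be relied on to restore 80%. With a single final batch, any shortfall would emerge after recruitment had closed.

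Other risks are reasonably covered. The exclusions remove major breed and drug effects, and normal results after recovery make true hypothyroidism unlikely. Equilibrium dialysis largely avoids interference from binding proteins and autoantibodies. Prompt separation and storage at −80 °C should preserve the sera, while randomised runs and pooled QCs address instrument drift.

There is a substantial risk of missing 40, although the true yield is uncertain, so two changes are justified. First, cost and schedule provisionally for roughly 120 enrolments, assuming two-thirds complete and half of those qualify. That means about 60% more screening and recruitment time, followed by the last four-week recheck and LC-MS. Second, send free T4 aliquots in monthly batches, using the early results to revise the yield and closing recruitment once 40 dogs meet every criterion.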